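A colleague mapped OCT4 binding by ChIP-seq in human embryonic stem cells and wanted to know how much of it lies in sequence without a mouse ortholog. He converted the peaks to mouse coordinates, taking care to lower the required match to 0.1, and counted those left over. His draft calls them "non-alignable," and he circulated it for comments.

The threshold is sensible, but the label overreaches. No liftOver setting recovers regions missing from its chains, and a separately built alignment often contains many of them. He should query all peaks against Ensembl EPO on the same assemblies, accept any with at least one base aligned to a mouse base, and reserve "non-alignable" for those both sources miss. A similar EPO mapping rate would not confirm his number, because the failures can differ. His fraction might roughly halve, although evidence for that amount is sparse and he must calculate it directly.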